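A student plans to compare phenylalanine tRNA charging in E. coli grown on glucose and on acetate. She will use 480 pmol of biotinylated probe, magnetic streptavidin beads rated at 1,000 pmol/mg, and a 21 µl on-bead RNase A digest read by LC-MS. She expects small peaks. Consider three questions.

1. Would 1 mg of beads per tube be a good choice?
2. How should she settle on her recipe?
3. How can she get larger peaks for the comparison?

1. Using generous beads is customary, but it backfires here. Half a milligram already covers her probe, and doubling that forfeits around 60% of the signal.

2. She should divide one RNA preparation between 0.5 and 1 mg, in replicate, because the penalty is established for only one bead product. She keeps whichever gives more signal after normalizing for internal standard and supernatant volume.

3. She should load more RNA, such as 500 µg instead of 250 µg, and give glucose and acetate samples identical RNA and bead amounts.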